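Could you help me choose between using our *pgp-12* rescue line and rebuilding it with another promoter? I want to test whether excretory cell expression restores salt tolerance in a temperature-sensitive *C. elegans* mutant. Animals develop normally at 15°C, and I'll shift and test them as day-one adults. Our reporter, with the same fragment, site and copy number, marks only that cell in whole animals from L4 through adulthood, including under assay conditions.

Your conclusion rests on one promoter, which would be risky if it supplied other cells while the gene was needed, because their contribution would pass for your target's. That is the difficulty with phenotypes scored at hatching. Both *pgp-12* and *glt-3* express in additional embryonic tissues, so such rescue falls short of proving autonomy.

Your mutants, though, lose function only as adults, and you have verified this exact driver in adults. Rebuilding would gain you nothing. Use the existing line, shift it alongside mutant and wild-type animals, and read restored tolerance as evidence that excretory cell expression is sufficient.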